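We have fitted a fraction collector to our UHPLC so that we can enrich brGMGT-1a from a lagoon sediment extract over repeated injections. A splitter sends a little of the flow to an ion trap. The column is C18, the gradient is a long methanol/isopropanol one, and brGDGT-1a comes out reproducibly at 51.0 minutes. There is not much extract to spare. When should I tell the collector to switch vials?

Collect narrow slices from about 50.8 to 52.5 minutes, allowing for the tubing delay. Your target should emerge right behind brGDGT-1a, probably as two humps near 51.4 and 51.7 minutes, so expect some overlap. Cutting earlier, by analogy with bridged isoprenoids, would probably send it to waste. This timing is not established across methods, so spend one small injection following m/z 1020.0 and fragmenting each candidate. Keep both humps if whole-chain loss is suppressed, which separates them from brGDGT-1b, and save the other fractions until you are sure.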